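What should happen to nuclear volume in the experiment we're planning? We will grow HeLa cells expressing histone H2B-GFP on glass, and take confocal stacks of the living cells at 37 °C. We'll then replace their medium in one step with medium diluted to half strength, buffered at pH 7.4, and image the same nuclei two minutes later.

A sudden switch to a dilute solution doesn't always do what osmosis suggests. Formaldehyde-fixed, permeabilized nuclei placed in water at pH 3.6 lose about 40% of their volume, for reasons still unknown.

That behavior belongs to fixed specimens that are abruptly acidified. Your cells are alive, with intact plasma membranes, and remain at neutral pH. These are the conditions in which ordinary osmotic reasoning applies: water enters the cell, the cytoplasm is diluted, and the nucleus takes up water in turn.

Expect the nuclei to swell, though by less than twofold, since part of their volume isn't water and cells regulate their size. Make the exchange in one step as planned, take the second stack at two minutes, and express each volume relative to its own starting value.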